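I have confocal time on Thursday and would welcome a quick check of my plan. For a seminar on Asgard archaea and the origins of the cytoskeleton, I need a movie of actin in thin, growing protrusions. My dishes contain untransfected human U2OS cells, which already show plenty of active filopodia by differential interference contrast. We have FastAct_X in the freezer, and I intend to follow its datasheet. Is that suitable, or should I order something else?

Use the vial you have. Choosing a stain for its performance on fast eukaryotic actin can fail when the cells being stained are themselves Asgard archaea, and FastAct_X is very faint in Lokiarchaeum. Your dishes hold human cells, which are just what it was developed for. Dilute and incubate according to the datasheet, keep the stage at 37 °C with suitably buffered medium, and capture a frame every few seconds at low laser power. Make the usual check that the filopodia remain as lively as before, then record your movie.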